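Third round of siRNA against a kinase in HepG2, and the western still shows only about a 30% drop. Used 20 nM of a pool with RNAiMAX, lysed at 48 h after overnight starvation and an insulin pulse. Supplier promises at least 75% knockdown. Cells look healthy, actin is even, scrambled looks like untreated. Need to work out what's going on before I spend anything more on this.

My best bet is that the protein is outlasting its mRNA. Many kinases turn over slowly, so 48 hours can be too early, and the supplier's 75% almost certainly refers to mRNA. The other main candidates are poor delivery, common in clumpy HepG2, and a western that understates the drop.

First check what the antibody detects. If it is phosphospecific, reprobe for total kinase, because insulin can drive strong phosphorylation of whatever protein remains. Run your existing control lysate at 100, 50 and 25% beside the knockdown too. If those steps aren't clear, load less and shorten the exposure. Even actin doesn't establish that the blot is linear.

The deciding experiment is one plate, with qPCR at 24 to 48 hours and lysates at 72 and 96 hours. Include scrambled and, if you can borrow one, a validated siRNA against something like GAPDH. Healthy cells and a quiet scrambled control say nothing about uptake.

If the mRNA is down 75% or more and the protein falls later, simply move your starvation and insulin pulse to that time. For a very stable protein, transfect again at 48 to 72 hours and harvest on day five or six. If the band never moves despite good mRNA knockdown, suspect a comigrating relative and borrow an isoform-specific antibody.

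If both target and positive control knock down poorly, fix delivery. Reverse transfect a well-dispersed single-cell suspension, using roughly 250,000 cells, 20 nM siRNA and 5 to 7.5 µl RNAiMAX per well of a six-well plate, with complexes made in Opti-MEM. I'd use reverse transfection for the test plate anyway, since it often helps considerably in HepG2.

If the positive control works but your target mRNA barely falls, the pool is at fault. Check that it covers the expressed splice variants, then send the qPCR data to the supplier and ask for a replacement under the guarantee. Until then, the most you should need to buy is primers.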